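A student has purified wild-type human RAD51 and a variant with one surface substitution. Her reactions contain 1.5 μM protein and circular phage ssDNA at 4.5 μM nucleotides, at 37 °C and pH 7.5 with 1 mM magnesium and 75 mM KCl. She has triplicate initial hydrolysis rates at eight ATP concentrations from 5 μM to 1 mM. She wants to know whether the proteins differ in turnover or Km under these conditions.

The analysis follows from where the hydrolysis occurs. RAD51 assembles on ssDNA, each protomer covering three nucleotides, and hydrolyzes ATP at sites between neighboring subunits. Adding DNA raises the rate until there is about enough to hold the protein. Well beyond that amount, wild-type activity falls, and a slower variant can appear to match it. A comparison made in a large DNA excess would therefore need repeating.

Here the ratio is 4.5/1.5 = 3 nucleotides per protomer. There is no excess, and the DNA and buffer are of the kind for which this ratio is appropriate. She can go ahead with ordinary Michaelis-Menten analysis of the data she has.

1. Treat each protomer as one site, so that the total site concentration [E] is 1.5 μM.

2. At steady state, sites acquire ATP as fast as they lose it through release or hydrolysis. In the simplest model, this balance gives an occupied fraction of [ATP]/(Km + [ATP]).

3. Each occupied site turns over at kcat. Multiplying turnover, site concentration and occupancy gives v = kcat[E][ATP]/(Km + [ATP]).

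4. Express the rates in μM ATP per minute and fit this equation to each protein by nonlinear regression. Check that the residuals show no systematic trend. The limiting rate divided by 1.5 μM is kcat, in units of per minute.

5. At low ATP, the equation reduces to v = (kcat/Km)[E][ATP]. Calculate kcat/Km as well, because proteins that agree at saturating ATP can still differ in efficiency.

6. Compare kcat, Km and kcat/Km with their confidence intervals, and state the reaction conditions, including the DNA ratio.

She can read the outcome in the usual way. A clear difference means that the substitution changes ATPase kinetics under these conditions, while close agreement with narrow intervals means that it has little effect on them.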